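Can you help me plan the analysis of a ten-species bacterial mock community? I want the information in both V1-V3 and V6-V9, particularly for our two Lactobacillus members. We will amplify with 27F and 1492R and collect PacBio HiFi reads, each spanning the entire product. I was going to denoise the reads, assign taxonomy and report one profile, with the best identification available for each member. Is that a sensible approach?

Yes. Combining regions costs some species resolution when two separately amplified regions of a mock community are reconstructed by fitting both sets of read counts together. Your reads each span one nearly full-length amplicon. V1-V3 and V6-V9 are physically joined on the same molecule, so there is one set of counts and nothing to reconcile between regions. The standard full-length workflow suits your experiment.

1. Generate the HiFi reads and demultiplex them by sample barcode. Each consensus read then represents a single molecule from your library.

2. Locate both primers, put all reads in the same orientation and trim the primers off. Discard reads missing either end.

3. Apply your normal quality filter and a length window suited to the product, such as 1,000 to 1,600 bases. This removes short fragments and concatenated products.

4. Denoise with an error model intended for HiFi reads, such as the one in DADA2, and remove chimeras. You will have a table of nearly full-length sequence variants and their read counts.

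5. Classify each intact variant against a full-length 16S reference collection, and match it to the known sequences of your ten members. Differences anywhere along the gene contribute to the match, including those in both regions you care about.

6. Sum the counts of variants assigned to the same species. Many bacteria carry several slightly different copies of the gene, so several variants from one member are normal.

7. Divide each species' count by the total retained reads, and set those proportions beside the mock's expected 16S composition.

Report that single profile, and identify the two Lactobacillus members from their full-length matches, just as you proposed.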